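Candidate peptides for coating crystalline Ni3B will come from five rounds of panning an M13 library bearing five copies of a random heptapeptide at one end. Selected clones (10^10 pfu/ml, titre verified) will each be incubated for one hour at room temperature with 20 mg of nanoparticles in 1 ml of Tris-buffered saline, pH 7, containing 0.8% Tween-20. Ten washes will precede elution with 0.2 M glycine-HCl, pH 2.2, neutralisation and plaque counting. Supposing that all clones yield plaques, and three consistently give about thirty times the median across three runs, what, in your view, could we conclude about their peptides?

If I imagine these three peptides later failing to coat Ni3B, where would the assay have misled me? My first thought is the phage body. Each virion has about 2,700 major coat proteins against five peptides, so the coat could easily provide some adhesion, and plaques from every clone don't show that every peptide binds. But the clones share that coat and go in at the same verified titre. Coat adhesion should therefore give a common background, which would tend to compress differences. To explain a reproducible thirtyfold excess, I would need something like adhesive coat mutations in all three clones, which is much less likely than an effect of their inserts.

Could I have selected tube binders instead? They would also repeat nicely across runs. However, assuming diameters of 50 to 100 nm, 20 mg of particles offers roughly a thousand square centimetres or more, against a few for the tube. With 0.8% Tween-20 and ten washes suppressing adsorption to plastic, I doubt that the wall contributes much.

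The step that plaque counts can't see is elution, since I only count phage that come off and remain infective. M13 tolerates brief exposure to pH 2.2, and any nickel leached by the acid should affect the clones similarly. A very tight binder could stay on the particles and be underrated, but that would mean a missed candidate. For it to explain the three winners, most other clones would have to bind as well yet elute about thirty times less efficiently, which seems unlikely.

I would conclude that these three peptides very probably confer substantially better binding to this Ni3B preparation than the typical selected peptide, when displayed on phage in this buffer. The thirtyfold figure is relative recovery of a multivalent particle, so it gives neither an affinity ratio nor evidence of selectivity over other materials. I would take all three forward and test the synthetic peptides for coating.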